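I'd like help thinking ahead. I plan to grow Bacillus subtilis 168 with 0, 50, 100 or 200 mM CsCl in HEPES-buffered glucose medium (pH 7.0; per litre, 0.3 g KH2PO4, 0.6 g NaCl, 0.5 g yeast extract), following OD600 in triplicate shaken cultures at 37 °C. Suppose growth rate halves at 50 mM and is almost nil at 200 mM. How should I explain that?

Caesium resembles potassium closely enough to interfere with its uptake and enter cells, but substitutes poorly for it inside. The ratio of the two ions therefore matters. Here, 0.3 g/L KH2PO4 supplies 2.2 mM potassium, and yeast extract adds roughly 0.5 mM. Unless the HEPES was adjusted with KOH, caesium is in roughly 20-fold excess at 50 mM and 75-fold excess at 200 mM.

The competing explanation is general salt stress. The additions contribute about 0.1 and 0.4 osmol/kg, respectively. To account for the result, these would have to halve and then nearly abolish growth. However, B. subtilis is barely affected by 50 mM NaCl and still grows at 500 mM or more. Osmotic and ionic strength effects are therefore much too small, although the potassium demand of osmotic adjustment could slightly aggravate toxicity at the highest dose.

The best explanation is dose-dependent, caesium-specific toxicity, most likely through competition with potassium uptake and displacement of the intracellular potassium needed by ribosomes and enzymes. Growth curves alone do not establish that mechanism. It predicts that matched NaCl will have little effect, whereas adding 10–50 mM KCl will restore at least some growth despite raising the osmolality further.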